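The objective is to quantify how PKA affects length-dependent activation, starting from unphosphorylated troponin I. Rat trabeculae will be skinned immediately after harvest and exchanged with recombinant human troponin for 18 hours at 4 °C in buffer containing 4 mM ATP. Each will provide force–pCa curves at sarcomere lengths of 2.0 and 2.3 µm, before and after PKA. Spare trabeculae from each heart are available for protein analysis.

Fresh tissue spending 18 hours with ATP gives any retained kinase the opportunity to phosphorylate incoming troponin I. The nominal zero could approach one phosphate per molecule, shrinking the apparent PKA effect.

**Baseline.** Dephosphorylation will follow exchange so that it cannot be reversed overnight. Mounted muscles will pass through three rigor washes and three further washes with EGTA omitted and 1 mM MnCl₂ included. That solution will then carry lambda phosphatase (3,000 units/mL) for 60 minutes at room temperature. Curves will be collected promptly after three 10-minute relaxing washes and length adjustment.

**Verification.** Evidence for this approach is sparse, so fresh, exchanged, treated and time-matched PKA-free samples will undergo Phos-tag blotting. Band intensities will give mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P), with a post-treatment target below 0.1. Standards from both species are required because singly phosphorylated human troponin I runs with the unphosphorylated rat form.

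**Inference.** Responses at each length will be calculated against the same muscle's dephosphorylated baseline. They will not be attributed solely to troponin I, since the phosphatase has several myofilament targets.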